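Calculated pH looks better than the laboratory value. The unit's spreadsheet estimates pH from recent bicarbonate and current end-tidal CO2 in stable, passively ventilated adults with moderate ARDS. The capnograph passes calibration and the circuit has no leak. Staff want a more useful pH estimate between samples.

Ordinary end-tidal PCO2 understates arterial PCO2, which inflates calculated pH. Change the breath you sample. If tolerated, hold end-inspiration for 10 seconds, read the end of the first 4-second exhalation, and restore ventilation. This closes the whole average gap, probably through gas mixing and fuller emptying, and reads 1–2 mm Hg above arterial (SD about 3). Enter it in pH = 6.1 + log10[bicarbonate/(0.03 × PCO2)]. Add no dead-space correction, which would count the gap twice. Validation is limited, so compare with pre-hold blood and use gases for tight control.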